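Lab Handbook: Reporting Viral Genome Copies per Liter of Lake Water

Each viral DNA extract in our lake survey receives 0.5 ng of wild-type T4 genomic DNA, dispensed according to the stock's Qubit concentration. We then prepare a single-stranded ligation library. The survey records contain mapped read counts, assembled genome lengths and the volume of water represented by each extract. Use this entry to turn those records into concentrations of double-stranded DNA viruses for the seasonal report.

Every reported concentration scales with the mass assigned to the spike, so establish that first. T4 DNA is hydroxymethylated and glucosylated, and Qubit appears to read it about threefold low. Our libraries capture it fairly well, giving it around two to three and a half times the reads its label implies. Accepting 0.5 ng at face value would make every lake virus look correspondingly scarce.

1. Clean an aliquot of the T4 stock and several ordinary DNA stocks. Leftover RNA or nucleotides would raise absorbance and distort the correction.
2. Measure each by absorbance and Qubit, and divide the first concentration by the second. The ordinary stocks are needed because the assays can disagree even without modification.
3. Divide T4's ratio by the typical ordinary ratio to obtain k. If the original stock is gone, use 3 and label it as an assumption, since that default rests on few measurements.
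4. Set the spike mass to k × 0.5 ng, or about 1.5 ng. This is the step that removes the main error. Skip it for any spike dispensed by absorbance, which has no dye error to undo.
5. Calculate each virus's mass as spike mass × viral reads ÷ T4 reads, because reads approximately track mass in these libraries.
6. Calculate copies as mass in ng × 9.3 × 10^11 ÷ genome length in base pairs, since a given mass contains more copies of a shorter genome. Divide by the liters represented. State that extraction losses are excluded, because the spike went in afterward.
7. Report the values as approximate. Absorbance is an imperfect reference, and any remaining library penalty against T4 will push the lake estimates upward. To gauge that penalty, compare absorbance-balanced pools containing wild-type or less modified T4.

Never use this calculation for extracts subjected to multiple displacement amplification. That process can reduce T4's share a hundredfold or more, which would grossly inflate the reported concentrations.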